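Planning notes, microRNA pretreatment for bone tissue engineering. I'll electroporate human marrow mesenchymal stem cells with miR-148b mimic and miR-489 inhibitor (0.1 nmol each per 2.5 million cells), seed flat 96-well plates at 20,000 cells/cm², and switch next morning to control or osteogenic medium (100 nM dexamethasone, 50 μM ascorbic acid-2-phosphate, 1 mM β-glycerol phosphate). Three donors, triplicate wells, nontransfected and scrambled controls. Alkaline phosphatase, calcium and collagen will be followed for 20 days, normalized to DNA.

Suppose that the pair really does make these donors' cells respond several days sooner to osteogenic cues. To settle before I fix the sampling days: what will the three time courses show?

Alkaline phosphatase normally rises during the first two weeks and then levels off or falls, while collagen builds gradually and mineral comes last. The oligonucleotides will fade, but they are present when induction starts, which is when a head start would be set.

The 1 mM β-glycerol phosphate is below the common 10 mM. Added to roughly 1 mM phosphate in the medium, it should give slower, lighter mineralization, but all osteogenic groups share it, so their order should hold. Because controls may catch up, I'll sample on days 0, 2, 4, 6, 8, 11, 14, 17 and 20 and compare within donors.

In osteogenic medium, pretreated cells should show alkaline phosphatase per DNA rising and peaking several days earlier, with controls later matching or passing them. Collagen should accumulate sooner, probably by a smaller margin. Calcium should appear first in pretreated wells, roughly late in week two or in week three, and may still lead on day 20. Scrambled and nontransfected cells should track together, and control medium should give low enzyme activity and negligible calcium.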